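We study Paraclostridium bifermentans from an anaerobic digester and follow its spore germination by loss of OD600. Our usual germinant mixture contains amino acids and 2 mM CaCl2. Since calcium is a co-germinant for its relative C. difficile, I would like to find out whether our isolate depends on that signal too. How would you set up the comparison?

Omit the CaCl2, but leave the buffer's trace calcium alone. C. difficile appears to need low-micromolar calcium apart from signaling, so stripping it can make an optional signal seem essential. Whether your species shares this needs checking.

In other wells, titrate 0–50 µM EGTA. At the lowest inhibitory dose, test EGTA and equimolar CaCl2 individually, combined, and against neither. Rescue by calcium that is inactive alone suggests a trace requirement.

Use dipicolinate-free spores if available. Otherwise released calcium may supply the signal, and you can only conclude whether added calcium is needed.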